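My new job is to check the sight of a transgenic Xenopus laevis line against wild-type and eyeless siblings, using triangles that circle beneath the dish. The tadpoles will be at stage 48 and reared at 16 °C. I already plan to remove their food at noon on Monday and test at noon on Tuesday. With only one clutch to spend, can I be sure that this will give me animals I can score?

I can't be sure of every animal, but I have good reason to expect a usable test. What I am avoiding is the tendency of well-fed tadpoles to move too little over the pattern for me to call a direction. A day off food works for exactly my species, stage, temperature and display. The support is accumulated experience, though, so I can't say how much I gain over feeding, or that 24 hours beats some other interval.

Nor should I expect perfect scores. Even among sighted tadpoles, about one in five won't be going with the triangles when I look, while about two in five eyeless ones will. If an animal is sitting still, I will enter it as "other" and draw no conclusion about its eyes. Scoring at 15 minutes, reversing the rotation and scoring 15 minutes later gives me two phases to average.

None of this argues for a different plan. All three groups go into food-free medium at noon on Monday, and on Tuesday I measure the transgenics against both sets of siblings.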